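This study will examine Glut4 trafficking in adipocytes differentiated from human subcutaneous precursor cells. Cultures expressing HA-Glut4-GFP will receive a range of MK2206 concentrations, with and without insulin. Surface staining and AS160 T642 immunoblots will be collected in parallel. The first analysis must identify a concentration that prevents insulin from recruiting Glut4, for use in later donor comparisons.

We will select the lowest concentration at which the insulin-induced increase in surface HA/GFP is at most 10% of the increase in vehicle. Acceptance requires that inhibitor-resistant Akt2-W80A, expressed near endogenous levels, restore normal translocation at that concentration.

No phospho-AS160 cutoff will apply. Substantial phosphorylation can outlast the entire translocation response, so requiring its loss risks overdosing. Blots will document Akt engagement only.

Because this rationale comes from mouse cells and evidence across laboratories is mixed, we will plot both readouts against dose to check it in human cultures.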